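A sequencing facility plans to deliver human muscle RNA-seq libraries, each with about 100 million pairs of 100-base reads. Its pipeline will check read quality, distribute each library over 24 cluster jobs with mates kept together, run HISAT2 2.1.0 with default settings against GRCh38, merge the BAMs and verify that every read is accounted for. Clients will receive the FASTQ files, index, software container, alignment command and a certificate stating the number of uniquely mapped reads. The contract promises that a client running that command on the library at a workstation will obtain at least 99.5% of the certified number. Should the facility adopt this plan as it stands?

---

The container and index remove version and reference differences, while keeping mates together and accounting for every read rules out losses in splitting. Random tie breaking mostly changes where a multimapper is placed, so it should barely affect the unique count. What remains is whether a pair aligns the same way regardless of which other reads accompany it.

With default HISAT2, it need not. The aligner remembers splice sites discovered during a run and uses them to align later reads. Each cluster job would learn from about four million pairs, whereas the client's single run would learn from a hundred million. Merging the BAMs cannot make those computations equivalent.

The promise only fails if the client's count is lower, so direction matters. Extra junctions can rescue unmapped reads, which would help. But they also give additional placements to reads that previously had one, such as a short overhang that fits alternative exons, or a read that fits both a spliced gene and its processed pseudogene. With 100-base pairs, many junction reads already align through soft clipping, so the rescue may be small. Meanwhile, muscle has extremely abundant transcripts, including similar myosins and actins, where a few rare or spurious junctions could make many reads ambiguous.

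I am confident that the count depends on splitting. I am less sure of the net size, but a client falling more than 0.5% short is plausible enough that I would not guarantee otherwise.

The facility should therefore amend the plan by adding HISAT2's no-temp-splicesite option to both the cluster command and the delivered command, accepting some loss of junction sensitivity. Before signing, it should confirm on one full library that the split and unsplit counts agree.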